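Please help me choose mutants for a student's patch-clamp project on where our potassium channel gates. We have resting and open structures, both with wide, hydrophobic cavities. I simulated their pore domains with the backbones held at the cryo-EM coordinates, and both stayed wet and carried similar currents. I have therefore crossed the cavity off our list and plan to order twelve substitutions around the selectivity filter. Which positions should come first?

Hold the order, because the cavity is still a candidate. Fixing the backbone prevents the slight helix packing that can drive water out, so even a closed pore may conduct.

Restart both hydrated systems without any protein position restraints. Give them at least 200 ns at zero voltage, extending until hydration, helix spacing, side-chain orientations and hinge hydrogen bonds stabilize. Then collect five to ten unrestrained runs of about 1 µs each at 300 mV in 1 M KCl. Current is the net charge transferred divided by time. Look for lipid entry, and accept compaction only if it is small, repeatable, confined to the resting model and leaves the tetramer intact.

If the resting pore becomes much drier and conducts far less than the open one, prioritize the hydrophobic residues that face inward after relaxation. Polar substitutions there should favor wetting and opening, which your student can test. That test matters because simulation alone cannot establish the physiological closed state.

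If both pores stay wet and conductive, filter mutants become more reasonable, although these runs would not prove that the filter is the gate.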